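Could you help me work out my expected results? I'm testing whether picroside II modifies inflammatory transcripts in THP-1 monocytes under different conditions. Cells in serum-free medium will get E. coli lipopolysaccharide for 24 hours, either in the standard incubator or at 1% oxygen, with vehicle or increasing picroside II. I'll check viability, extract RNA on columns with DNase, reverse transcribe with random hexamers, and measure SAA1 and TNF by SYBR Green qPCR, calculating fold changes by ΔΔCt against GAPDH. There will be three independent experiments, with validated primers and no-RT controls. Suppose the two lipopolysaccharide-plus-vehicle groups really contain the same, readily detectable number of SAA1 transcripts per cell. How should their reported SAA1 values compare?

Equal SAA1 per cell will give equal reported values only if GAPDH per cell is also equal, so I would ask whether either condition moves it. Both groups receive lipopolysaccharide, but only one is hypoxic. GAPDH is a glycolytic gene induced by HIF-1, and 24 hours at 1% oxygen is ample to raise its mRNA, perhaps two- to fourfold as a rough estimate.

For the same cell input, the SAA1 Ct would stay put while the GAPDH Ct fell by about one to two cycles. That increases ΔCt, which the calculation reports as reduced SAA1. Replicates and validated primers won't remove this bias, and it will affect TNF too. Use two or three references, such as RPLP0, TBP or B2M, after checking their stability across your oxygen and drug conditions, ideally against a spike-in added per counted cell.

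With GAPDH as the reference, the hypoxic group should read falsely lower, at roughly a quarter to a half of the standard-incubator value, despite having identical SAA1 per cell.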